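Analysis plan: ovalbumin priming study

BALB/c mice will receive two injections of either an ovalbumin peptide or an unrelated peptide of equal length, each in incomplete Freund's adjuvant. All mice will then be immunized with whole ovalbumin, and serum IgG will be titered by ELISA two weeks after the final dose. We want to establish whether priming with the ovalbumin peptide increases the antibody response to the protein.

Comparing the two peptide groups is the natural first analysis, but it cannot show which one moved. An unrelated peptide can lower titers about threefold, even without homology or detectable immunogenicity after priming alone. How often this happens is unknown.

We will therefore add a concurrent group primed with adjuvant alone and immunized identically, then compare log10 titers by ANOVA with Tukey intervals. We will claim enhancement only if the ovalbumin peptide exceeds both controls. If it matches adjuvant alone while the unrelated peptide falls below, we will report control suppression. Wide intervals will count as inconclusive.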